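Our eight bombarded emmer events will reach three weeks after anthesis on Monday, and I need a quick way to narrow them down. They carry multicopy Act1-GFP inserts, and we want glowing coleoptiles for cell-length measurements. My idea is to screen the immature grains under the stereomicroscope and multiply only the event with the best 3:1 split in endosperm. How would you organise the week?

Spend it growing seedlings from all eight. In wheat like yours, glowing endosperm can precede a dark seedling, occasionally in an event's entire progeny, and a 3:1 split does not ensure agreement.

On Monday, put embryos from about 30 positive grains per event into sterile culture, along with some from dark grains and wild type. Score the coleoptiles about a week later. Where the positives all glow, continue sorting by endosperm with spot checks. Where a few stay dark, choose by seedling, and where most do, multiply a different event.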